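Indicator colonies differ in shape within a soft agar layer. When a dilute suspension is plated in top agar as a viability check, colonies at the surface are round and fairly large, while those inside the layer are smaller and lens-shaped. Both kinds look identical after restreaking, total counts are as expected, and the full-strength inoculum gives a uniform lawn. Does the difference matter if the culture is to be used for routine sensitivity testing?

No, the difference is normal, and the culture is fine for routine sensitivity testing. The shape simply reflects where each cell was when the agar set:

- Surface colonies can spread freely and have plenty of oxygen, so they grow larger and round.
- Embedded colonies are confined by the gel and split it along a plane as they grow, producing a small lens. The same thing happens in ordinary pour plates.

Restreaking was the right check, since a mixed culture or stable colony variant would normally remain distinct when both types were grown on the surface. The expected counts and uniform lawn also show that the cells are tolerating the molten agar.

Count both kinds of colony when calculating viability, using good lighting or a magnifier because the small buried ones are easily missed. For the sensitivity tests, carry on with your present method, keeping the inoculum density and overlay volume the same between runs so that zone sizes are comparable.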